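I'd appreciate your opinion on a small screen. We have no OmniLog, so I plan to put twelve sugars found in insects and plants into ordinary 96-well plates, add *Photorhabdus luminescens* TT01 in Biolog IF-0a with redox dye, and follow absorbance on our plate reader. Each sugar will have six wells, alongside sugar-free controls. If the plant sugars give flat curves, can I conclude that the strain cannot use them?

No. *Photorhabdus* grows and respires poorly in IF-0a, and that stays true in your own plates and reader. Usable sugars could give flat curves in all six wells. The fluid might inhibit the cells, or it might lack something they need. TT01 does respire on many carbon sources in supplemented, modified M9 at 28°C, so I would proceed as follows.

1. Make the M9 with 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, at pH 6.8, and add 1× Dye A. Ammonium is no substitute for the next ingredient, as the organism doesn't use inorganic nitrogen in these assays.

2. Add 0.05% w/v Casamino Acids, which probably serve as nitrogen. Pilot that amount, because the recipe is also given with 0.5% casein.

3. Grow cells on LB agar for 48 hours at 28°C. Suspend them to 85% transmittance and dilute 1:100 into each test mix.

4. Before the screen, run IF-0a and M9 side by side with the same dye, cell density, 20 mM mannose and 0.05% Casamino Acids. Give each fluid a blank without mannose, since the supplement also provides carbon.

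5. Compare the color above those blanks. If only M9 responds, the base fluid matters, though you won't know which component. If both respond strongly and similarly, supplemented IF-0a works for mannose, but needs checking on weaker substrates. If neither responds, check the inoculum, viability and mannose use.

6. Try the twelve sugars in the complete M9 recipe before altering any part of it. Use 100 µL per well, read for 48 hours at 28°C, and include both mannose and supplemented sugar-free controls.

Report a sugar as unused under these conditions only when it stays at the blank level while the mannose control responds clearly.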